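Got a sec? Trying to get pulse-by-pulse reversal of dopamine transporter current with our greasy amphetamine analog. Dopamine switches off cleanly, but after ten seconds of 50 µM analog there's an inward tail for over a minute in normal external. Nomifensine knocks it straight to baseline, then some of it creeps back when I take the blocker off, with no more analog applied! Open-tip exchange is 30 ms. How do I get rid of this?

Your analog is most likely loading the cell as a neutral base, then leaking out and reactivating DAT. Nomifensine blocks the current without emptying that reservoir, hence the return.

1. Use external pH 5.5 (10 mM MES) from the first pulse to cut the neutral fraction. This may not work in every system, so check that dopamine responses hold up and the tail shrinks.
2. Load less. Try 1 to 2 second pulses at 3 to 10 µM, potency permitting. A shorter tail supports accumulation.
3. Lift a small, isolated cell into fast flow, and add 0.1% fatty-acid-free BSA to the wash to capture escaping drug.
4. Check for tubing carryover, which open-tip exchange misses. Pulse analog away from a fresh cell, then apply the wash. If current appears, use separate glass or PTFE lines.
5. Raise pipette pH to about 7.6 to reduce amine trapping, and keep access resistance low.

Rebinding can leave a tail even in acid, so measure decay by switching directly into saturating blocker, treating dopamine identically. For amplitudes, wait for baseline in plain buffer between pulses, or use one concentration per cell, normalized to a preceding dopamine response.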